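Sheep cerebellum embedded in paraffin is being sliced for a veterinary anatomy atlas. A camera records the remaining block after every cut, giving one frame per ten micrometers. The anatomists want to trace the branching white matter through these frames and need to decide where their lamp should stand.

Each pixel sums surface reflection, shallow tissue scattering and deeper scattering. Face-on, the deeper term contaminates outlines. With lamp and camera opposite at Brewster's angle, arctan(refractive index) ≈ 57° from normal, passing s-polarization favors the reflection. That apparently records mostly wax finish, so knife marks overwhelm anatomy.

Therefore, weaken it slightly: keep camera and polarizer fixed, raise the lamp a few degrees, and aim downward. Contrast returns, and gray/white brightness may reverse. Excessive offset readmits buried tissue. This mechanism is unconfirmed, so compare offsets on one face against its stained section.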